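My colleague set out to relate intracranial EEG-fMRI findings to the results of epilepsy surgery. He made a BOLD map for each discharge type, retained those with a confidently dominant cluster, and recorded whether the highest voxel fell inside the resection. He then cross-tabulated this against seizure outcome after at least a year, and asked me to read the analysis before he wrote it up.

The "outside" row mixes cases that mean different things. A spared maximum points to poor outcome only if every other significant cluster was spared too. Where a weaker one was removed, good outcomes are common. Electrode artefact may be responsible, because contacts at 3 T attenuate signal within about 1.75 cm and can fragment the relevant response.

He should sort the maps again into four groups.

- Fully concordant maps have their peak inside the cavity.
- Partially concordant maps have it outside but within 2 cm, with its cluster overlapping the cavity.
- Partially discordant maps have the maximum cluster wholly spared and another resected.
- Fully discordant maps have no significant cluster resected.

Only the first and last belong in Fisher's exact test of Engel I–II against III–IV. The middle groups, perhaps two maps in five, should be tabulated as indeterminate, since including them can sharply lower negative predictive value.

This advice rests on little data, and results elsewhere are mixed. He should run the pooled version as a secondary check on whether it holds here.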